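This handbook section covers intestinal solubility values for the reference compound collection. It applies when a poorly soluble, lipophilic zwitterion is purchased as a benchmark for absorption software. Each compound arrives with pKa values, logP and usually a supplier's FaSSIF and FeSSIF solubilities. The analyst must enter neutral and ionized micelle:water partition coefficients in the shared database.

1. Prepare taurocholate/phosphatidylcholine at 3/0.75 mM (fasted) and 15/3.75 mM (fed), each with and without oleic acid/cholesterol at 0.53/0.027 mg/mL (fasted) or 6.5/0.72 mg/mL (fed). Standard media lack fatty acid, which can roughly halve fasted solubility, so supplier values may inflate predicted fasted exposure and shrink the food effect.

2. Measure both fasted media at pH 6.5 and both fed media at pH 5, 6.5 and 7, noting final pH. The lipids' effect in fed media can reverse with pH. Its generality is unproven, so measure every compound.

3. Obtain the neutral and ionized coefficients, Kn and Ki, from S = S0(1 + Kn·B/55.6) + Si(1 + Ki·B/55.6). Enter bile salt molarity as B and the corresponding aqueous solubilities as S0 and Si. Begin with fasted pH 6.5 and fed pH 5.

4. Keep standard and supplemented pairs in separate fits, because the equation cannot distinguish media with equal bile salt.

5. Record residuals at every pH so that users can see where the fit fails.

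6. Deposit both sets, marking the supplemented one as provisionally preferred, because it still needs checking against fasted clinical exposure.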